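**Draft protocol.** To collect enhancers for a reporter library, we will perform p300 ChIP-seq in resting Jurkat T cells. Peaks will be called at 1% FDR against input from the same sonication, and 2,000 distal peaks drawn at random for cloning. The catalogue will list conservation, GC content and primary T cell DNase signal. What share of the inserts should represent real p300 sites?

**Comments.** Uneven shearing is the obvious concern, but input from the same sonication allows for it. The weaker point is that a statistical cutoff alone admits candidates. Such a cutoff describes departure from a background model, and cannot promise that a second assay will agree.

Here it invites the answer 99%, which is probably much too high. Although p300 occupies open chromatin, a quarter or more of peaks can lie outside it, and these largely fail validation, for reasons not established. Most are distal, so perhaps a third of your inserts would be doubtful. The primary T cell map is a close enough match to screen them before cloning.

1. Reduce each peak to its most enriched 250 bp.
2. Draw inserts only from windows directly overlapping a DNase-sensitive region, and save the others separately.
3. Test 10 to 15 random regions each from kept peaks, dropped peaks and peakless open sites by qPCR in two independent ChIPs. Only kept peaks should commonly reach twofold enrichment.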